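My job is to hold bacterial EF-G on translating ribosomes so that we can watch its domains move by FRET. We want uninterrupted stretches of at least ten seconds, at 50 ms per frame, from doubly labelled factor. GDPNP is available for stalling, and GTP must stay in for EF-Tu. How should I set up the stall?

I need a blocked state to last, yet I am supplying the molecule that could release it. Wherever blocker and substrate can swap on a bound enzyme, their proportions govern how long the block survives.

My instinct would be to use a little GDPNP and make up the numbers with more movies. But plentiful GTP would end most stalls before ten seconds, and I might decide that the complex is inherently too fleeting.

EF-G probably escapes by exchanging analog for GTP while still on the ribosome. Its long events become commoner and severalfold longer as the analog ratio rises, from a few seconds to well over ten.

I'll try GDPNP:GTP at 1:9, 1:2 and 3:1, plus GTP alone, keeping total nucleotide fixed. Fitting the slow lifetime and fraction separately at each, corrected for bleaching, should show how much duration I gain. I'll choose the mixture giving the most complete ten-second-plus events per movie.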